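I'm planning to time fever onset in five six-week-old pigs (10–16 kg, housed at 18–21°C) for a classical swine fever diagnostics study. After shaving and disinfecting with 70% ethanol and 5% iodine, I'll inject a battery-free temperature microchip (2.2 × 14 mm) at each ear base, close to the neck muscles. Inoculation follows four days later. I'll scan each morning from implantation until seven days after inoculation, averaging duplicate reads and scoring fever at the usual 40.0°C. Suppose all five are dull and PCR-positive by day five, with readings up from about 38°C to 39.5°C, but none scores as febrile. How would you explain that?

I'll follow the heat from where it starts. Infection raises the hypothalamic set point, the core warms, and blood carries that heat outward. By the time it reaches the ear base, some has been lost through thinly insulated skin to a room at 18–21°C. The chip reports that local tissue temperature, whereas the 40.0°C threshold belongs to rectal measurements. A shallow chip will read cooler than one buried in muscle, and skin vasoconstriction during rising fever can widen the gap just when I want to time onset.

Is that loss large enough? It need only be 0.5°C to hide a fever here. Healthy pigs of this age usually have rectal temperatures of roughly 39–39.5°C, so the baseline of 38°C already suggests an offset of about a degree or more. Carrying that forward, 39.5°C on the chip corresponds to roughly 40.5–41°C rectally. Averaging duplicate scans reduces reading noise but preserves the offset.

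Next I wonder whether the rise could be local, or whether I could have missed the peak. Implantation inflammation should be subsiding nine days later, and ethanol cooling is long gone. Morning scans may miss a somewhat higher afternoon temperature, but classical swine fever usually produces sustained fever, and timing would not explain the low baseline. A mild strain can cause little fever, but that fits poorly with five dull pigs all warming by 1.5°C.

The pigs are most likely febrile, and the rectal cutoff is misclassifying readings from a cooler site. I would take paired rectal and chip readings before inoculation and through the rise, and define onset for each chip against its own settled baseline, for example as an increase of at least 0.8–1°C on two consecutive readings, checked against rectal fever. I would also allow longer for baseline collection and scan at least twice daily, since morning scans only locate onset to within a day.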